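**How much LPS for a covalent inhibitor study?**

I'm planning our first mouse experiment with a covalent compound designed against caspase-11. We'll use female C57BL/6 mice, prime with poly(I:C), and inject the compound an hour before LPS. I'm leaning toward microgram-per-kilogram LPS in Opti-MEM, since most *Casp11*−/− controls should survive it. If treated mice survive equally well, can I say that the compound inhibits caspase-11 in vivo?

**Best answer**

No. That challenge also needs TLR4 to kill, so a TLR4 blocker could match your knockout curve. The same goes for LPS in PBS until you reach about 25 mg/kg.

Use a dose your primed *Tlr4*−/− mice can't withstand. Start with 10 mg/kg low-molecular-weight poly(I:C) at hour zero and 25 mg/kg LPS in PBS at hour seven, both i.p. Expect just a quarter or so of *Casp11*−/− mice to make it, and set your numbers accordingly.

Your colony may differ from the one behind that figure, so try small groups first. You want wild types and *Tlr4* knockouts both hitting humane endpoints, and *Casp11* knockouts faring better than wild types. Go higher if the *Tlr4* knockouts bounce back.

Then put compound, vehicle and an inactive analog into wild-type and *Tlr4*−/− mice. Keep watching after day two, because death comes later without TLR4. Make your claim if the compound rescues those knockouts and also binds or inhibits caspase-11 in a direct assay.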